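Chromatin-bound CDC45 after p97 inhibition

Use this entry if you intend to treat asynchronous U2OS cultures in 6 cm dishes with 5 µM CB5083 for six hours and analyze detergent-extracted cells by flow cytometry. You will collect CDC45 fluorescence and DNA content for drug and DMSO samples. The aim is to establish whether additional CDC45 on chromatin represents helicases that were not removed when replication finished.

1. Seed extra dishes for tracking progression. This treatment suppresses synthesis and greatly prolongs S phase, yet leaves the DNA histogram looking normal.
2. Before dosing, label those dishes with 10 µM EdU for 30 minutes and wash. Labeling first marks equivalent cells in both conditions.
3. Add CB5083 or DMSO, and harvest at zero, six and roughly eight hours. These times capture the start, the assay endpoint and the end of S phase in controls.
4. Select undivided EdU-positive cells, because division halves the DNA signal.
5. Calculate position = (mean DNA signal − G1 peak)/(G2 peak − G1 peak), and compare its rise between conditions. This reveals the delay, with treated cells lingering in early to mid S.
6. In other dishes, add 10 µM EdU for the final 20 minutes and stain for phospho-histone H3 to measure activity at harvest. Expect weaker EdU per S-phase cell and fewer mitoses.
7. Report CDC45 together with the delay. Describe the excess as consistent with failed unloading, with a probable contribution from stalled forks.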